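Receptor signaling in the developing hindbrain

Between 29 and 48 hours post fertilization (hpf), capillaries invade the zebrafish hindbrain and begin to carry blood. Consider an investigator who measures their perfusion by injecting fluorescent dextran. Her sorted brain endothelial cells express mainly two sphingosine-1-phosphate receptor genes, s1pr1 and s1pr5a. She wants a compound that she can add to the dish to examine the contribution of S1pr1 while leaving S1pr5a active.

Begin with 100 µM TY52156, and verify its selectivity by overexpression rescue. Although classed as an S1PR3 antagonist in mammals, it acts on S1pr1 in zebrafish embryos. A catalog would suggest VPC23019, but at 50 µM that compound appears to inhibit S1pr2, S1pr3a and S1pr5a as well as S1pr1, so it cannot separate her two candidates. A label may also promise activity that never appears: the S1PR2 antagonist JTE013 does not rescue excess S1pr2 at 50 µM.

For verification, inject one-cell embryos with a single receptor mRNA, using 150–300 pg of s1pr1, 20 pg of s1pr2, or 300 pg of s1pr3a or s1pr5a. Once each phenotype is reproducible, expose every group to antagonist or vehicle from 5.5 to 24 hpf. A suitable treatment reduces the proportion of abnormal embryos only in the s1pr1 group.

This check matters because the assignments have limited support and have not been confirmed by binding measurements. Any subsequent vascular finding should be corroborated genetically, for example by transient CRISPR knockout.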